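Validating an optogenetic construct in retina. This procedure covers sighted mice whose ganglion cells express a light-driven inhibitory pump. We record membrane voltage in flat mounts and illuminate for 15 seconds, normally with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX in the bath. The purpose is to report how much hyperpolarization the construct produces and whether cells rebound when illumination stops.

1. Take final measurements with 1 μM ACET added. The usual blockers can leave native OFF input that hyperpolarizes cells throughout illumination and triggers offset bursts, mimicking your pump. ACET largely suppresses this by antagonizing GluK1 kainate receptors.
2. Reach that condition gradually, recording in control medium, L-AP4, added D-AP5 and DNQX, and finally added ACET. This shows what each addition removes.
3. At every stage, apply 15-second steps spanning 11 to 13.5 log photons/cm²/s, plus your working intensity. Hyperpolarization that hardly scales with brightness suggests leakage.
4. Subtract baseline from the lower voltage envelope during the last five seconds, which limits spike distortion. Score rebound separately.
5. Hold some cells without ACET for the same duration, since slow drug penetration could imitate its action.
6. Repeat in construct-negative cells of the same type. Evidence for leakage is sparse and varies by lab, so check whether your preparation has it. Use voltage recordings, because population firing can look fully blocked despite residual input.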